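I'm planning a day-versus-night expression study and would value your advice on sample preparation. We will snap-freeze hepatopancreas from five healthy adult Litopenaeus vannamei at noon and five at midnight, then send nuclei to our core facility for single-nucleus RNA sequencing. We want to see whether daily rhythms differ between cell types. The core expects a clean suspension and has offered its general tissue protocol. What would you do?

Ask the core to skip any detergent. Plain mincing gives smooth nuclei from this frozen tissue, while Tween-20 preparations tend to come out too degraded, possibly through handling or the organ's own enzymes. Thaw 10–50 mg directly in 1 mL of cold, detergent-free buffer, snip for a minute, and pipette for 30 seconds each with a P1000 and P200. Filter at 40 and 20 µm, then wash cold. Appearance won't guarantee a good library, so freeze duplicate pieces and sequence an extra animal before starting on your ten.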